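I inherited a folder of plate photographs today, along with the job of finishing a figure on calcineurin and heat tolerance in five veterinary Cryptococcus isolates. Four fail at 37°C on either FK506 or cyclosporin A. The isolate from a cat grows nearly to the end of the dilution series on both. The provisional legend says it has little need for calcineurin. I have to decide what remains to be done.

What I actually need is growth with no calcineurin activity, and I cannot tell whether these drugs achieved that. Their binding partners differ, but both could fall short inside the cat isolate while working in the other four. I should expect its knockout to look worse than these photographs.

I will get two independent catalytic subunit deletions per background, ideally with native locus complements. Parents and mutants will go on the existing drug and vehicle media in fivefold dilutions, for 48 hours at 24°C and 37°C. On vehicle, n lost spots means about a 5^n-fold defect, discounted for any loss at 24°C. If the untreated knockout does worse than its drugged parent, inhibition was probably partial. If drugs hurt the knockout, I must consider other targets.

Leftover growth on agar could fool me a second time, since this mutant might fare as badly as the others in broth. I will book the shaker for triplicate 96-hour curves at both temperatures.

There is too little precedent to predict the gap's size. Meanwhile, my legend will say only "drug tolerant."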